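Lock one part of a model at the wrong value, and the rest will bend to fit. Scoring a rat's satiety as waiting time divided by meal size assumes no baseline wait and no leftover food in the gut. Both get credited to the latest meal, making small meals seem especially satisfying.

Estimating dengue prevalence without confirmed diagnoses can go similarly astray. Some methods take the blood profiles of infected and uninfected patients to be identical across hospitals, so unrelated differences probably emerge as errors in prevalence.

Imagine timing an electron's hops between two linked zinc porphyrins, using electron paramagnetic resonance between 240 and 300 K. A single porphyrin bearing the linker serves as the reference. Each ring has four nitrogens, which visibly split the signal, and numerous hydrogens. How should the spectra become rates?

The tempting thing to lock is the reference's line width, as though it transferred between molecules like blood profiles between hospitals. But it conceals hydrogen splittings, which hopping averages. Their narrowing, like the leftover food, would probably be credited to the wrong thing, making hopping look faster.

A good match using halved nitrogen splittings and unchanged widths cannot dismiss the hydrogens or establish that averaging is complete. Measure the hidden couplings by ENDOR, which detects nuclei through the electron's signal, and include them in the hopping simulation. Refit the reference's remaining width at each temperature, and only then fit rates.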